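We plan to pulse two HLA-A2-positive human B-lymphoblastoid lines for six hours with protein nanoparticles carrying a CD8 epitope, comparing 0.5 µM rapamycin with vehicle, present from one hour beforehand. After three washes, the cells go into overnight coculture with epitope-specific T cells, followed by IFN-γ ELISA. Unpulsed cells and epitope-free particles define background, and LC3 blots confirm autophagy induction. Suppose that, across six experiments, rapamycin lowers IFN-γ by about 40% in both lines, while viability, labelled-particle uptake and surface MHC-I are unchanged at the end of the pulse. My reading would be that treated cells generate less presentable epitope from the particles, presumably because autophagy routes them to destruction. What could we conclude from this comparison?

Unchanged viability, uptake and surface MHC-I argue against fewer presenting cells, less antigen going in, or a general loss of class I. Total MHC-I can't tell us about your epitope, though, since it occupies a tiny fraction of those molecules. So the inference rests on the T cells being equally responsive in both arms, which makes me wonder whether they ever see the drug.

Three washes at perhaps fiftyfold each would take 500 nM in the medium down to a few picomolar, which sounds safe. But rapamycin is lipophilic and binds tightly to abundant FKBP12, so the cells have had seven hours to concentrate it. Say you transfer 100,000 cells of about a picolitre each, holding 5 to 50 µM drug. That is 0.5 to 5 pmol, or 2.5 to 25 nM if it all entered a 200 µL well. Those loadings are guesses, but rapamycin acts on T cells at around a nanomolar or below, so releasing just a tenth overnight could matter. It could plausibly trim IFN-γ by 40% with no change in epitope supply.

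Would anything you have catch that? The background controls have essentially no response to suppress, and carryover would reproduce nicely across both lines and all six experiments. Drug that stays in the B cells could also make them poorer stimulators overnight, after your measurements were taken. And the LC3 blots speak to autophagy, but not to where the particles go, while mTOR inhibition also alters translation and other protein turnover.

What would separate these is a response that bypasses processing. You could load treated and vehicle cells with the minimal peptide, keeping cell numbers, washes and coculture identical. It would need titrating to the response the particles give, because saturating peptide could hide suppression. A similar drop with peptide would point to carryover or weaker stimulation. Overlapping peptide curves, alongside a reduced particle response, would support less epitope being presented from the particles, though blaming autophagy would still require showing that the effect depends on it.

For now, I'd conclude only that rapamycin pretreatment of the presenting cells lowers IFN-γ in the coculture, and I'd run that peptide titration before saying anything about epitope generation.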